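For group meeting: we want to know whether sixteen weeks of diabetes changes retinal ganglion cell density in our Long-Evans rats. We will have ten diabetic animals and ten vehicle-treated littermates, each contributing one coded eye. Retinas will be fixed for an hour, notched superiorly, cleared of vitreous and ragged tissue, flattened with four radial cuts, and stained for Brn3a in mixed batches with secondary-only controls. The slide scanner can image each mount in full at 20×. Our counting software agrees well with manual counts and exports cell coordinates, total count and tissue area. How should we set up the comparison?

Since we can image every mount in full, we need not worry about choosing unrepresentative fields. Coded eyes and mixed batches deal with observer and staining-day bias, and one eye per rat keeps the replication straightforward. The tempting analysis is simply total count divided by tissue area, but we should consider what could move that number without any ganglion cells dying.

Trimming could do it. Density falls steeply towards the periphery, so removing a ragged rim raises the average while lowering the total. If diabetic retinas tear more readily, we could conceal a real loss, and blinding would not help. We do not know that they will, but even random trimming adds noise with only ten animals per group. Our exported coordinates let us compare the same territory in every eye. Reduced eye growth or different shrinkage could also pack the same cells more tightly, although the areas and totals we already collect should help flag that.

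Then there is the marker. Stressed ganglion cells can reduce Brn3a while still alive, so fewer detected nuclei might mean dimmer cells. Agreement with manual counts does not settle this, because a person would miss the same nuclei, and secondary-only controls address only background. How much dimming occurs by sixteen weeks is uncertain, but it could produce exactly the result we expect from cell loss.

We will therefore make our primary outcome the density within a fixed annulus around the optic nerve head, chosen before decoding to be intact in all mounts, with cuts masked and quadrants weighted equally. We will also co-stain for RBPMS and count it in the same region. We will compare one value per rat, accounting for litter, and report the difference with its confidence interval alongside totals and areas. A fall in both markers would support cell loss, while a fall in Brn3a alone would suggest altered expression.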